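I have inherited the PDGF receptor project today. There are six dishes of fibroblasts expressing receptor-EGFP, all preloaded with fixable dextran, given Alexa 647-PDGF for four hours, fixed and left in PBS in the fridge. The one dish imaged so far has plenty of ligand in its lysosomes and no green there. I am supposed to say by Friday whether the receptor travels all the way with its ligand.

My instinct is to call this recycling or digestion, since fixed cells sitting in PBS ought to be neutral. But that handling can leave lysosomal EGFP dark. Lingering acid might be why, though that is unproven, so I need my own check. I'll give half the dishes saponin (0.25 mg/mL, neutral PBS, 20 minutes, room temperature), then image everything in neutral buffer without touching the settings. If background-subtracted green rises within the dextran spots, the tag was there all along. Otherwise I'll write "not detected after permeabilization" and try a receptor antibody.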